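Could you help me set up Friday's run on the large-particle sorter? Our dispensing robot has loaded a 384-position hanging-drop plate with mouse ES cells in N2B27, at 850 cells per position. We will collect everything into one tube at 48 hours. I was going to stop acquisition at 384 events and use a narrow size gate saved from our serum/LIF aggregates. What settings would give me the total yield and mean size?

Remove the event limit and widen the gate. Unlike serum/LIF drops or round-bottomed wells, N2B27 drops typically produce several unequal aggregates each, so your settings could miss most of them.

Before collection, photograph about ten intact positions and average their aggregate counts to get k. The evidence is too thin to supply that number. Expect 384 × k × the fraction recovered, and gate to include the smallest aggregates photographed. Run the whole tube and report the size distribution. If the count falls well below your prediction, investigate loss, fusion and gating.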